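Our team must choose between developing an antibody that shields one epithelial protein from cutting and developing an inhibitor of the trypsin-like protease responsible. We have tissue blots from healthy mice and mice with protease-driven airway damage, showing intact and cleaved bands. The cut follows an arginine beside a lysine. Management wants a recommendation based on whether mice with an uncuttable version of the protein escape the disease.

The choice depends on what a sick knock-in would mean, so begin with how the measurements arise.

Suppose intact protein I is cut at rate kI and fragment C is cleared at rate dC. At steady state, r = C/I = k/d. If clearance is similar across genotypes, r tracks cutting. Disease adds r_disease − r_healthy, and a knock-in on the disease background removes r_disease − r_knockin. Therefore:

Suppression = (r_disease − r_knockin) / (r_disease − r_healthy).

Nothing in this expression measures whether the protein works. Yet tissue damage reflects remaining cleavage, other protease actions and harm from the mutation itself. If one substitution removes most excess cutting, a second has little left to remove, but can still destroy function. Changing both basic residues could thus make you abandon a good antibody target. The procedure follows from this imbalance.

1. Convert only the arginine before the cut to glutamine, preserving approximate size without the charge.

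2. Screen out failures in cells, remembering that normal expression, location and dimerization leave function unproven.

3. Calculate suppression from tissue on a single blot. Alter the lysine only if considerable cutting survives.

4. Expose the mutation's own harm by comparing disease-free homozygotes with wild types, substrate knockouts and protease knockouts for survival, histology and airway permeability. Reject an allele that mimics substrate loss. One that mimics protease loss suggests that normal cutting is necessary, which also matters for either drug.

5. Assess rescue before that harm appears. Rescue supports the antibody.

6. Without rescue, check whether the substrate has been depleted, and delete the protease in the same background. Recovery with no further reduction in cleavage implicates another protease action and favors the inhibitor.

Experience with this design is limited to one protein, so complete step 4 before committing money.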